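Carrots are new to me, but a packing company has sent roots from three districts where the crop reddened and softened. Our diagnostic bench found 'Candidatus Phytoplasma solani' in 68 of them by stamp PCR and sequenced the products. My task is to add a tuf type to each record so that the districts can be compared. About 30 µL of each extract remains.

With limited DNA, I should decide now what to do about blank lanes. In beet taproots, the conventional tuf assay can fail for almost every other infection, and different primers retrieve most of the losses. I do not know whether carrots behave alike, so I will buy both systems and try them on a dozen extracts first.

For the full set, I will begin with Tuf1f/Tuf1r, using 20 ng template and 0.4 µM of each primer in 25 µL as a starting point. I will dilute the product 1:30, put 1 µL into fTufAy/rTufAy, and check on 1% agarose for a band near 940 bp.

The next step matters most. These carrots are already known to be infected, so poor or absent bands call for the other primers. I will amplify the stored extract with fusAF1/tufBR1 and follow with semi-nested fusAF2/tufBR1, setting annealing temperatures by gradient on a positive control. This comes ahead of repeating or re-extracting. Whether dilution or cleanup would work equally well is unsettled, and I can check that if DNA is left.

I will then divide each product between HpaII at 37°C and TaiI at 65°C. HpaII tells tuf-a from tuf-b, but tuf-d would pass for tuf-b without the second tube. The 8% polyacrylamide gels must carry references for all three types from the same primer system as the samples, because the products differ in length.

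Sequencing will resolve tuf-b1 and tuf-b2, beginning with tuf-b carrots whose stamp falls in the nettle-associated tuf-a cluster. It will also verify every multilocus genotype and random carrots from each district, with long sequences cut to the fTufAy/rTufAy region for alignment. I will look again at any tuf-d lacking the STOL stamp genotype.

Finally, I will list successes by system and keep twice-failed carrots as partial genotypes, so their stamp diversity still counts.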